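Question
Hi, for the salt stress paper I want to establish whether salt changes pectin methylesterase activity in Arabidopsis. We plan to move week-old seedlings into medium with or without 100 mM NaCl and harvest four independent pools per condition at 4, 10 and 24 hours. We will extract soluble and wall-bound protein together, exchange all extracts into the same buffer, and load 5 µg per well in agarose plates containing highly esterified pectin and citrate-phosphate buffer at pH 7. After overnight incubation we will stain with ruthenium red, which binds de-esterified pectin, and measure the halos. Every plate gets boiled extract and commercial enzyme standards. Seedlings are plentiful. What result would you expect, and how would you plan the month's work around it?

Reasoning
Your plates will measure how much active enzyme can be extracted, under one common set of conditions. Whether that answers your question depends on how salt acts, so consider which route is fastest.

Salt could change the amount of enzyme or its inhibitors over hours. But week-old seedlings already hold a substantial wall pool from many isoforms. If a fifth were replaced daily, doubling synthesis would add only about 3% at four hours and 20% at a day. Halo diameter grows roughly with the logarithm of activity, so four pools could easily miss that.

Sodium, meanwhile, reaches root walls within minutes. I am relying here on known behaviour of plant pectin methylesterases: they stick to the negatively charged pectin they produce, and cations release them to work again, often with strong stimulation around 100 mM. Your treatment could therefore raise activity in the wall without adding any enzyme. Buffer exchange would erase that difference, and pooling soluble with bound protein would hide any redistribution.

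Could you simply add NaCl to the plates? Standard citrate-phosphate at pH 7 already contains roughly 300 mM sodium, so even at half strength it would probably mask the stimulation. Salt carryover and nonenzymatic staining concern me less, since your exchange and boiled extracts cover them.

What does survive harvest is the product, because removed methyl groups are not put back in the wall. That makes the pectin itself the better record of what happened.

I therefore expect similar halos from treated and control seedlings at all three times, even if salt does stimulate the enzyme in the plant. I am fairly confident, though least so at 24 hours.

Run your comparison once in the first week, and use the control extract to test 0 to 200 mM added NaCl in a dilute, low-sodium buffer, measuring methanol release because salt can alter dye binding. Give the remaining three weeks to measuring wall methylesterification, as methanol per uronic acid, across the same time course. Build the paper on those measurements, with the halos reporting only extractable enzyme capacity.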